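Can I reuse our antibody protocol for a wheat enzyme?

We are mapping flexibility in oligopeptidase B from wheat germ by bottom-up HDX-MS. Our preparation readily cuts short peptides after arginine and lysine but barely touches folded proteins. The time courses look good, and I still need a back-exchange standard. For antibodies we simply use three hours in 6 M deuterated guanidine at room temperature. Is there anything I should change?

Best answer: Make two standards. As your enzyme unfolds, molecules that remain active may cut the others, despite preferring short substrates, and arginine- or lysine-containing peptides could disappear.

Saturate one aliquot with a tight-binding active-site inhibitor and confirm inhibition before adding guanidine. Give the other only solvent, then run your protocol on both. Use the inhibited standard for vulnerable peptides. A covalent inhibitor can hide the catalytic peptide, so take that from the uninhibited standard if it survives.

The evidence is qualitative and comes from one related enzyme, so check whether inhibition actually restores any missing signals.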